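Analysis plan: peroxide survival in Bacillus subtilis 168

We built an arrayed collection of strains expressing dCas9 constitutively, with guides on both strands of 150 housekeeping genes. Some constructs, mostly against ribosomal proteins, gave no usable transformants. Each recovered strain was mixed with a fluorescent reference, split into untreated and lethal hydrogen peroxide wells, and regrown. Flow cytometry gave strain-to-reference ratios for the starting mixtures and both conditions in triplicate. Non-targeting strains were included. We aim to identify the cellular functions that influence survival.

The missing transformants cluster in ribosomal genes, which is the arrayed equivalent of guides dropping out of a pool. Guides pairing with the coding strand repress these dosage-sensitive genes too strongly for growth. The recovered strains probably carry template-strand guides, which repress mildly. Dismissing them as inactive would discard our only partial loss-of-function alleles of these genes.

1. We will label every guide by the strand it pairs with and keep the classes separate. Only non-targeting strains will define the null, since active template-strand guides would bias it.
2. Using strain-to-reference ratios, we will calculate baseline fitness as log2(untreated/initial) and response as log2(peroxide/untreated).
3. We will set a minimum untreated event count where replicate agreement deteriorates. Genes with at least two coding-strand guides above it will be scored from those guides.
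4. Essential genes that lost their strong guides will be scored from template-strand guides and marked accordingly. Flat responses will be called inconclusive, because repression may be insufficient.
5. We will average each gene's selected guides and calculate Z = (gene mean − null mean)/null standard deviation. Mann-Whitney tests against the null will be corrected for multiple testing.
6. We will plot template-strand responses by functional class so that inactive guides cannot bury a ribosomal shift.

We predict that the ribosomal class will shift toward tolerance, probably through slower metabolism, whereas cell wall or replication knockdowns may sensitize. The direct evidence concerns antibiotics in one species, so the direction and size must be measured for peroxide.

A modest baseline cost will support real knockdown. Because slow growers can look protected when untreated wells complete more doublings, we will confirm survival with absolute colony counts. Validation will use inducible knockdowns tuned to about 50–90% of unstressed control fitness, preferably in genes that are last in their operons.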